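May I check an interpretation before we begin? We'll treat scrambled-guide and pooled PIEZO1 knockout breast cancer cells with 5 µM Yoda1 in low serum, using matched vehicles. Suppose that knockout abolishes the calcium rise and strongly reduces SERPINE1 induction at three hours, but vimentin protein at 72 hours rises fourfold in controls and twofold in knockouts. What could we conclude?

Your readouts sample very different lengths of exposure. Removing a target can erase a compound's immediate action while leaving room for slower effects through other routes, so the readouts needn't agree.

Letting calcium speak for vimentin would overstate PIEZO1's role, and expecting them to match could make you discard a good knockout. Yet a pool can contain functional cells, so you couldn't declare the remainder off-target either. Nor could you blame duration alone, having measured RNA early and protein late.

Your imagined pattern can occur, although Yoda1's slow effects often disappear entirely with PIEZO1 loss. Published outcomes are mixed, so determine dependence for each endpoint in your own line.

For vimentin, the retained fraction would be log 2 divided by log 4, or 0.5. You could attribute about half of the log response to PIEZO1 and leave the rest unassigned. Calculate SERPINE1's fraction separately. Obtain uncertainties from at least three independent experiments, test the genotype-by-treatment interaction, and confirm calcium loss at every passage. Then repeat the 72-hour treatment in validated null clones, and call the residual off-target only if it survives there.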